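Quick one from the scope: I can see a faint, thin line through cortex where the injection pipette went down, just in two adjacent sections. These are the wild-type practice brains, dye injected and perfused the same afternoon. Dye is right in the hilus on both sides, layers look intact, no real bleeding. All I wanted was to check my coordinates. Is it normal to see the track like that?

Yes, that's completely normal. Even a fine glass pipette parts the tissue and leaves a little dye or a few red cells behind, and a few hours is too soon for any of it to clear. A faint line in two sections, with intact layers and dye in the hilus on both sides, is a clean injection, and your coordinates are good.

While the slide is on the scope, photograph the track and deposit, and note the coordinates, volume, depth reference and the animal's age so that you can repeat them. Then go ahead with the same settings. Virus won't spread exactly as dye does, so check expression in your first animal at about three weeks.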